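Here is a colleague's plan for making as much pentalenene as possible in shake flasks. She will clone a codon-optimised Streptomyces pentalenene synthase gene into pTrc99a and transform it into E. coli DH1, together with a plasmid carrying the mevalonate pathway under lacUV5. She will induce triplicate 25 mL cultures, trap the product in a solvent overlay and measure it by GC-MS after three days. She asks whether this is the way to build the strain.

I would change the synthase plasmid before cloning anything. With a lacUV5-driven pathway, this enzyme gives about three times as much pentalenene from the T7 vector pBbE7a as from pTrc99a, so the plan gives up about two-thirds of the available titre. Codon optimisation and high copy number do not prevent that loss. The trc construct probably makes too little synthase, although better precursor supply with T7 could also explain the gap.

The gain belongs to the whole package, so copy all of it. Clone the gene into pBbE7a and use DH1(DE3), since plain DH1 lacks T7 RNA polymerase. Keep the lacUV5 pathway on a medium-copy p15A plasmid. Grow at 37°C in EZ rich medium with 10 g/L glucose, add 0.5 mM IPTG at an OD600 of about 0.6, and culture for 72 hours at 30°C under 20% decane.

Build the pTrc99a version too, as a control in DH1(DE3) with the same pathway plasmid. Run both together, and keep the T7 strain if it makes more.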